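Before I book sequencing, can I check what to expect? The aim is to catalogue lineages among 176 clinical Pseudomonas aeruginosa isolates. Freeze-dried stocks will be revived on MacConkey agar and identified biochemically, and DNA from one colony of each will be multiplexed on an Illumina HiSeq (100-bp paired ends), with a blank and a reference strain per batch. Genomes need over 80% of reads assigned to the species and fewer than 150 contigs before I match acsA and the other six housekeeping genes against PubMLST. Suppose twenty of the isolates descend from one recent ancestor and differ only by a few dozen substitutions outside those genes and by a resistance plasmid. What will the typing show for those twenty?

Multilocus sequence typing reads internal fragments of acsA, aroE, guaA, mutL, nuoD, ppsA and trpE, gives each distinct sequence an allele number, and assigns a sequence type from the combination. That is roughly 3 kb of a genome of 6–7 Mb, and nothing else contributes to the call.

Your twenty isolates differ only outside those genes, so their substitutions will be invisible to the scheme, as will the plasmid. Could sequencing errors split them artificially? That is very unlikely at ordinary depth, because each consensus base rests on dozens of reads, and these single-copy loci assemble well from 100-bp pairs. Grouping such close relatives is also what you want from a lineage catalogue. If you later need to distinguish them, the same reads will support core-genome SNP and resistance-gene analysis.

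All of the twenty that pass your quality filters will have the same seven-allele profile and the same sequence type, with or without the plasmid. If that profile is absent from PubMLST, they will share one novel type.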